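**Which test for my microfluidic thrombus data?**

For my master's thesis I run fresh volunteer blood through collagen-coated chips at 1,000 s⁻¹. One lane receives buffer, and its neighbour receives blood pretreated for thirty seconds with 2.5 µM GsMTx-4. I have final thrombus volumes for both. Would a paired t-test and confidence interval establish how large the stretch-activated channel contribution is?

**Accepted answer:** Pairing is sensible, but no test can separate two actions of one drug. Your treatment also takes about 40% off calcium responses through P2X1, an ATP-gated channel that enlarges thrombi in whole blood. You could get a tight interval around an overestimate.

Use four lanes per volunteer, all with equal solvent: buffer (C), 2.5 µM GsMTx-4 (G), the P2X1 antagonist NF449 at 1 µM (N), and both inhibitors (NG). Make NG against N your paired comparison, because P2X1 is already off in each.

Calculate 100 × (1 − NG/N) for everyone and put your interval on that. Add 100 × (N − NG)/C to show the same loss as a fraction of the buffer lane. In the thesis, name each denominator and write "P2X1-independent, GsMTx-4-sensitive component".

Beforehand, challenge Fura-2-loaded washed platelets with 10 µM α,β-methylene ATP in the presence of external calcium and 0.32 U/mL apyrase. NF449 must flatten the trace. A separate GsMTx-4 sample will check that 40% figure, which has limited data behind it.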